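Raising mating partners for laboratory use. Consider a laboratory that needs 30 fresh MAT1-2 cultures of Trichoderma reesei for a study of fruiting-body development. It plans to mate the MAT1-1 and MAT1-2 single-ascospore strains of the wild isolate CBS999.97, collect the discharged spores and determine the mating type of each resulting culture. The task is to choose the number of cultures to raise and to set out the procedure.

The size of a progeny collection depends on how often the desired type occurs among recovered cultures. That frequency is sometimes far from one half. When the mutagenized strain RutC30 is crossed with A2, a derivative of CBS999.97, only about a quarter of the progeny are MAT1-2. Other crosses that bring in a mutagenized or rearranged parent, or that join divergent isolates, are therefore normally preceded by typing about 100 unselected offspring.

In the present case, both partners come from CBS999.97 itself. Neither mutagenesis nor a second lineage is involved. Although this isolate carries a rearrangement, practical experience is that its own progeny segregate 1:1. The standard calculation applies, and a preliminary count is unnecessary.

The first step is to find the average requirement. Dividing the 30 cultures wanted by one half gives 60.

The second is to allow for sampling. A collection of exactly 60 will often contain slightly fewer than 30 of a given type. For N cultures, the expected number is 0.5N and the standard deviation is 0.5√N. Roughly 95% assurance is reached when the expected number exceeds the target by 1.645 standard deviations. With 75 cultures, the expectation is 37.5 and the standard deviation about 4.3, which satisfies this condition.

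The third is to isolate the progeny. Collect discharged ascospores, spread them thinly, and move well-separated germlings to individual plates. Replace any transfers that fail, because the calculation refers to viable cultures.

The last is to determine mating type, either by PCR or by pairing each culture with female-fertile testers of both types. Include the two parents as controls, and retain 30 confirmed MAT1-2 cultures.

The laboratory should thus raise 75 cultures and proceed directly to typing on the usual assumption of equal segregation.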